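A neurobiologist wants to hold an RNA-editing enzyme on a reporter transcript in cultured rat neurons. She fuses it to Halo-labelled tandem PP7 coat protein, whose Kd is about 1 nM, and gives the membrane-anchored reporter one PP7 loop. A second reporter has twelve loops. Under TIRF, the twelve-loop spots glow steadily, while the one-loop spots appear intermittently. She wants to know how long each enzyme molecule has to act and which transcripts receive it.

Question 1. Does the steady glow show that each enzyme stays for minutes?

No. Overlapping visits keep an array bright. Despite tight binding in vitro, the coat protein generally occupies a cellular loop for only a few seconds before leaving it free for another molecule. The intermittent signal probably shows this exchange, although the timing needs measuring in neurons.

Question 2. How should she time one visit?

She should use one loop, about 1 nM ligand and 100 ms exposures roughly 0.3 s apart. She then fits the on times with minimal gap bridging, allowing for undetectably short and truncated events. Disappearance indicates dissociation if the RNA remains, laser power barely matters, and a weaker loop shortens visits.

Question 3. How should she identify transcripts that receive the enzyme?

She should label with about 100 nM ligand, image every 2 s for 5 min, and require one colocalisation of at least 8 s, checking against a loop-free reporter. Requiring constant presence would exclude real targets. This cutoff drops most visits, so it must not enter her timing analysis.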